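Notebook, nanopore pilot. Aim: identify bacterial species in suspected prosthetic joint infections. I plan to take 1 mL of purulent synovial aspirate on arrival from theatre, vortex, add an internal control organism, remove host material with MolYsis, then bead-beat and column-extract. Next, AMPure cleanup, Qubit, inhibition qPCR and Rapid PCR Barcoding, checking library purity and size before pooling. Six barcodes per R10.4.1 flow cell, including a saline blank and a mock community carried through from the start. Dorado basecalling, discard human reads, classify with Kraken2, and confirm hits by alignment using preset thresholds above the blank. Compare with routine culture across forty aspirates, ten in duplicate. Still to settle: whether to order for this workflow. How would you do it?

Purulent joint fluid contains abundant neutrophil DNA and hyaluronan, so both host depletion and sample viscosity need consideration. Viscous fluid can hinder pelleting, and polysaccharide can follow DNA through columns and AMPure beads. However, the MolYsis buffers dilute the sample, its DNase removes one source of viscosity, and the internal organism reports poor recovery in each aspirate. Inhibition qPCR and library checks should reveal troublesome carryover, which amplification and cleanup further reduce before loading.

MolYsis also acts on bacteria. Its chaotropic lysis step exposes the DNA of any fragile or damaged cell to the nuclease, so some Gram-negative or antibiotic-injured organisms may be underrepresented. Processing on arrival avoids adding freeze-thaw damage, and intact phagocytosed bacteria should be released and pelleted. Some loss will remain, but omitting depletion would probably bury the signal in human reads. The comparison with culture is suited to measuring that cost.

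The same chemistry matters for the controls. Commercial mock communities and spike-ins are often supplied in a preservative that inactivates and permeabilizes cells. This is harmless in direct extraction, but here the DNase could destroy their DNA and make a working method appear to fail. The notebook does not specify their format.

Bead-beating shortens DNA, which can weaken long-range PCR barcoding, but it is needed for staphylococci and Cutibacterium, and the size check would reveal excessive shearing. Reagent contaminants and Kraken2 misassignments could mimic true pathogens, but the full-process blank, preset thresholds and alignment address these. Species identification does not require unbiased abundances, so moderate PCR bias is tolerable.

I would order for this workflow and run it as planned, with one purchasing precaution: obtain the internal control and mock community as intact, viable cells without lytic preservative. I am reasonably confident that the pilot will give an interpretable comparison with culture, though less sure of its sensitivity in patients already receiving antibiotics.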